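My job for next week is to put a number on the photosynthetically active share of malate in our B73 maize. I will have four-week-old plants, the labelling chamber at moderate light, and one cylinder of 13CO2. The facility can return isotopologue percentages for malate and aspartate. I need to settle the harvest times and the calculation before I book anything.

Waiting for a plateau would sweep in slow-labelling malate too. I might get a quarter where early labelling suggests a tenth.

So I need replicates at 0, 5, 10 and 20 s. I'll regress malate's unlabelled percentage on aspartate's and subtract the intercept from 100, noting my assumption that active malate keeps up with aspartate.

The gap isn't consistent across labs and ours could be small, so I'll add 30 and 60 min harvests to check. The regression goes in my report, with any higher plateau marked as the upper limit.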